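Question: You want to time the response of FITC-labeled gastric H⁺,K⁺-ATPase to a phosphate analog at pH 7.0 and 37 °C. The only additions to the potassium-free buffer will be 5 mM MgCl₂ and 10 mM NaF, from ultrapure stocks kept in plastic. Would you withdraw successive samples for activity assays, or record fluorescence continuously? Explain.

Model answer: A reporter can mislead if the treatment alters it independently, as when yeast pheromone boosts fluorescent protein regardless of the promoter being tested. That requires something in the treatment that affects reporting. For this labeled pump, the recognized offender is aluminum fluoride, whose apparently nonspecific quenching mimics a conformational change.

These additions contain no aluminum, so that complex cannot form, and magnesium fluoride gives a genuine conformational signal. Continuous fluorescence is therefore the better choice, providing the whole curve from one sample. Excite at 495 nm, read at 515 nm, and expect a fall of about 8% with a half-time near 70 seconds. Record for about nine minutes to reach the plateau.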